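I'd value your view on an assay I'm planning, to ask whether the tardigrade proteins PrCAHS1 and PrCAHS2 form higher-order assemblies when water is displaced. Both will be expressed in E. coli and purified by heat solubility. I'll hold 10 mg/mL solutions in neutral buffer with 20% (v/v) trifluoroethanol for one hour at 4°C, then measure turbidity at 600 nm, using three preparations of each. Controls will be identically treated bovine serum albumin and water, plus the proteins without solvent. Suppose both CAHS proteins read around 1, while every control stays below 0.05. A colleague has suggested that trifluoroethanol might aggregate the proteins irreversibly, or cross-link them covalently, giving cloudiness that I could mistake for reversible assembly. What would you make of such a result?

Let's imagine we reported assembly and were wrong, despite clean controls. Water rules out cloudy solvent, the untreated proteins rule out cold alone, and albumin argues against indiscriminate precipitation. What none of them sees is what holds the particles together.

Could it be covalent bonds? Trifluoroethanol has no group that would cross-link proteins in neutral buffer in an hour at 4°C, so we can dismiss that. Irreversible noncovalent aggregation is more reasonable, since this solvent can aggregate some proteins, and folded albumin is an imperfect match for a disordered one. But CAHS proteins have little stable fold to ruin, and ours stayed soluble through heating. Trifluoroethanol favours helices, and the amphipathic helical regions of this family associate through contacts that are typically reversible. Most of the scattering material would have to become trapped for your colleague's reading to hold, which is possible but less likely.

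Could something carried through the heat purification be responsible? Nucleic acids and a few host proteins survive it, and our albumin wouldn't contain them. Yet 20% alcohol is well short of usual nucleic acid precipitation conditions, and a minor contaminant is a poor explanation for a reading of 1 beside 10 mg/mL of assembly-prone protein. A gel of the pellet would readily confirm that.

So we'd read the result as both CAHS proteins forming higher-order assemblies in trifluoroethanol, which mimics the helix-promoting effect of water loss without actually drying them. Turbidity alone doesn't measure reversibility, so before adding that word we'd spin down the material, resuspend it to the original volume in solvent-free buffer, and check turbidity and soluble protein recovery. We'd expect it to clear, with monomer-sized bands on a non-reducing SDS gel.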